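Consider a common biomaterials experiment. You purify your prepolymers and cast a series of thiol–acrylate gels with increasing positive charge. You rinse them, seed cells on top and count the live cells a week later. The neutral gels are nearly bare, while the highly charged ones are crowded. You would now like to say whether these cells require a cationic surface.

So far, you can only say that charge helps on gels prepared this way. A brief rinse may leave loose polymer or solvent that discourages attachment, and strong charge can hide the handicap. Even a tenfold gap may close once the finished gels are cleaned.

So make cleaning a variable. For every formulation, keep some discs rinse-only and dialyze others for several days in plenty of water, replaced daily. Disinfect those in 70% ethanol for an hour, and include an ethanol-only group. Wash everything three times in sterile PBS, equilibrate in medium for an hour at 37°C, and seed together with plastic controls.

Count live cells on days 3 and 7, calculate each treatment's cationic-to-neutral ratio, and test the interaction of charge and purification with a two-way ANOVA on biological replicates. Watch the neutral gels. If their recovery pulls the ratio toward one, the cells do not require charge. The evidence is narrow and no residue has been identified, which is why you run this comparison in your own system.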